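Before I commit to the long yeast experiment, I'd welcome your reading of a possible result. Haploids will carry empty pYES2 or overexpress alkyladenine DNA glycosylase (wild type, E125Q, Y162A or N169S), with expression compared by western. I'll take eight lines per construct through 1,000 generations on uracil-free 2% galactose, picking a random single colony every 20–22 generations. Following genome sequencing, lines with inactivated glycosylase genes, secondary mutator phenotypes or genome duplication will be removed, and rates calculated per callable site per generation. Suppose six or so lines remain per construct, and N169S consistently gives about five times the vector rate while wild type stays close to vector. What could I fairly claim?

My first thought is whether 1,000 generations would select for cells that tone down N169S, lowering the average rate. But random single-colony bottlenecks leave selection little room unless the cost is large, and you're removing lines with inactivated genes. Subtler suppressors would arise at different times and scatter the rates, whereas yours agree. Any remaining attenuation would shrink the N169S effect, so it couldn't create the excess. Six lines is ample for a consistent difference this large.

With comparable expression on the western, you can claim that overexpressing N169S raises the genome-wide mutation rate about fivefold in haploid yeast under these conditions, while the wild-type enzyme has little effect.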